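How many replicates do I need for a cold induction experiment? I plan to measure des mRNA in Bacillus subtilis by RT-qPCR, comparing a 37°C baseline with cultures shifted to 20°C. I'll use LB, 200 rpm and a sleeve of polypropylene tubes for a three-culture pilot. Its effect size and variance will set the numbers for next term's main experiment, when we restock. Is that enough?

Best answer: Your pilot samples one manufacturing batch, and you're using it to predict another. Whatever the maker doesn't control stays fixed within a batch, so replicates agree, and then it can jump at the next delivery. Pesticide testers face this when a pack is weaker than its label says: every dose is low by the same proportion, however carefully they repeat the weighing.

Your sleeve of tubes is their pack. If it raises baseline expression, you'll underestimate induction. If only next term's tubes do, your experiment may be too small. Neither possibility will show in the pilot's variance.

For Bacillus this is only a suspicion, but there is a precedent. In Rhodococcus equi, some plastic tubes raise vapA mRNA about seventyfold over glass at a temperature that should keep the gene off. The effect varies between lots of one product, for unknown reasons.

So anchor the pilot in glass, including the starters. Grow three independent baseline cultures in glass beside several tubes from each plastic lot you might use, matching fill, shaking and harvest phase. Accept only lots that agree with glass within replicate variation, and record and reserve them. Otherwise stay with glass. Then calculate your sample size from the vessels you will actually use.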